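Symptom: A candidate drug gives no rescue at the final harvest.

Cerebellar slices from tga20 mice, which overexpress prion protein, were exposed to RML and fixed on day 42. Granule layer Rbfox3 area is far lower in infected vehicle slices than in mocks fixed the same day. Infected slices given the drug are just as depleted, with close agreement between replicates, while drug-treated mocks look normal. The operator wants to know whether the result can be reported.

Neuronal loss lags behind prion accumulation, and how soon it arrives depends on the tissue's prion protein expression. In wild-type slices exposed to RML, it can take around twenty weeks, so an early harvest leaves a drug with nothing measurable to prevent. Those cultures call for comparisons on days 140–168.

These slices come from overexpressing mice, for which six weeks is the usual endpoint. The infected vehicle group has also clearly lost signal against mocks of the same age. There was damage to prevent, so the day 42 comparison stands and no longer run is needed.

Analyse it in the ordinary way. Average the fields within each slice, compare drug with vehicle among infected slices, and account for slices that share an animal or insert. Give the difference with its confidence interval, and show both mock groups beside it. Report that the drug gave no detectable protection at this concentration in this model. Then check its stability in medium or try another concentration if it remains of interest.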